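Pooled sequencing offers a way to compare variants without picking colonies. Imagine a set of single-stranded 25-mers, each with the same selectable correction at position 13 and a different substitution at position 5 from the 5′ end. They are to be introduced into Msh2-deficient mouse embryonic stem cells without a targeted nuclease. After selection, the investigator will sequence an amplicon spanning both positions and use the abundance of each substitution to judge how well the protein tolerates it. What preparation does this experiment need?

A hasty analysis would take an excess of the original base at position 5 to mean that the substitutions are harmful. Yet even a harmless change at that position usually fails to accompany the selected edit in these cells. The oligo is cut internally, on the 3′ side of the change, and only around a tenth of selected colonies carry both.

Protecting the terminus does not correct this. Phosphorothioates at the end give no better retention. A terminal acridine or locked nucleic acid (LNA) produces more selected cells, which looks encouraging, but hardly alters their composition. The design should therefore be settled before the pool is made.

1. Choose a position 5 substitution expected to be harmless, ideally a synonymous one, so that retention can be judged apart from protein function.

2. Order it in two oligos, each with an LNA at position 13. Leave one backbone plain, and give the other phosphorothioates at linkages 5–6, 6–7 and 7–8.

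3. Check the numbering on the order, since placement matters most. This block can raise the share with both changes to about nine tenths, whereas the same block between positions 8 and 11 gives only about half.

4. Transfect the two oligos in parallel at the intended target. If this locus responds like the one for which the design was worked out, the difference should be obvious.

5. Count selected colonies per cell plated, and sequence about 20 colonies from each transfection.

6. Multiply each colony frequency by the fraction carrying both changes. This gives the useful yield, which need not rise just because the fraction does, and shows how many cells the pooled experiment will require.

If the plain oligo already retains the substitution, build the set on that backbone. If the protected oligo clearly raises the share and yields enough doubly edited cells to represent every variant, order the whole set with the three internal linkages.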